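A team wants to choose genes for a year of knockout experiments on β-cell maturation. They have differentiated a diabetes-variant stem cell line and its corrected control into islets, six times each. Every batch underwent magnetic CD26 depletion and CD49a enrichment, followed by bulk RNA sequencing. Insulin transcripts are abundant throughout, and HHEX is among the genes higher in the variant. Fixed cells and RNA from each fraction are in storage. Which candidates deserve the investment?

The ranking depends on which cells supplied the reads, so start with the sort.

The columns select on surface proteins. They are meant to remove α cells and retain β cells, but somatostatin-producing δ cells can be retained too, potentially as one cell in six. This is not consistent across laboratories, so the team must measure its own batches.

Suppose cells contain similar amounts of RNA. A gene's bulk expression is then approximately

E = bB + dD + rR,

where b, d and r are the proportions of β, δ and remaining cells, and the capitals are expression within each type. If δ cells replace some β cells while no cell alters its expression, then

ΔE = Δd × (D − B).

For a gene largely confined to δ cells, doubling d doubles E. HHEX and SST could thus top the ranking without changing in β cells, and INS would remain abundant.

The quantity needed is therefore d. Staining insulin with glucagon, NKX6.1 or SLC18A1 cannot supply it, since none identifies δ cells. That leads to this procedure.

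1. Stain sparsely spread cells from every batch for insulin and somatostatin, with DAPI.
2. Classify several hundred as insulin-only, somatostatin-only, double-positive or double-negative. Dividing the first two counts by all n nuclei gives b and d. Double-positive cells are polyhormonal and are tallied separately.
3. Give d a 95% counting margin of 1.96 × √(d(1−d)/n).
4. Measure INS, GCG and SST by qPCR in the CD26+, CD49a+ and flow-through fractions. SST peaking with CD49a supports co-capture. Follow up high GCG or numerous double-negatives with glucagon and SLC18A1 staining.
5. Compare d between genotypes and, if replication permits, refit expression with d as a covariate. Describe substantially mixed samples as β-enriched with δ cells.
6. Co-stain each finalist's product with insulin and with somatostatin.

Favor candidates that survive adjustment and are found in β cells.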